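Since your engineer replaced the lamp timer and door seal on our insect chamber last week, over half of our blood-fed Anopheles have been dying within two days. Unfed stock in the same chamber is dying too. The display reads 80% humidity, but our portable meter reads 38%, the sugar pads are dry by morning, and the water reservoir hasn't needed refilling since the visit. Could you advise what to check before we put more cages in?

Your mosquitoes are most likely drying out. The unused water suggests that the humidifier isn't running, probably because a false 80% reading keeps it off. Please move the remaining cages elsewhere, with damp towels and fresh sugar pads, then check the following:

1. Look for a covered, wet or displaced humidity sensor, and put your meter beside it. A persistent mismatch means the sensor or its wiring needs attention.
2. Raise the setpoint above 80%. If no mist or humidity rise follows, check for a loose plug, closed valve, kinked line or stuck float.
3. Check that the new seal grips a sheet of paper all round, and that the lamps switch off on schedule.

Send us the readings so we can arrange a return visit, and leave internal wiring to us. Restock once your meter shows 70 to 80% and normal temperature for 48 hours.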